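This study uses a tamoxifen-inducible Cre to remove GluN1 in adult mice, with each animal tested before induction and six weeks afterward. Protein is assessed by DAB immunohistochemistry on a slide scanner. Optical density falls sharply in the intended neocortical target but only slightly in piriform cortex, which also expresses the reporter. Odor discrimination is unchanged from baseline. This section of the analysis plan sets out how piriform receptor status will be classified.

The primary endpoint will be the proportion of neurons without synaptic NMDA currents. Optical density cannot supply it, because DAB deposition is nonlinear and expressing cells in a dense layer can obscure deleted ones. Those expressing cells may also support discrimination. We will plan for loss in about half the neurons, a provisional value drawn from scant evidence in another region.

Six weeks after induction, we will sample superficial and deep layers separately in several mutants and tamoxifen-treated floxed controls. Neurons will be clamped near −77 mV in magnesium-free solution with GABA antagonists and 15 µM glycine. Only cells with clear spontaneous events qualify. A positive cell retains slow events in 20 µM NBQX and loses them in 50 µM D-AP5. A negative cell has fast events alone, all eliminated by NBQX. The assay is acceptable only if practically all controls are positive.

With expected fraction p = 0.5 and margin d = 0.2, n = 3.84p(1−p)/d² gives 24 independent cells per layer. We will report fractions, animal counts and exact binomial intervals, allowing for within-mouse clustering in both sample size and uncertainty. Odor results will be reported solely as preserved performance.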